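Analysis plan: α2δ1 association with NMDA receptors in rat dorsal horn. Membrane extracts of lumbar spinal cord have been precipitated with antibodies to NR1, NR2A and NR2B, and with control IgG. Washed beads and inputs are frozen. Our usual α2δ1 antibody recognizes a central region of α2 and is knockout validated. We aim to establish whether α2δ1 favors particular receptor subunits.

Association calls will rest on antibodies to the α2 N terminus and δ1. The central antibody will be supplementary, because it could detect α2δ1 in the input and with NR2A yet miss the pool bound to other subunits. Knockout validation does not exclude this.

1. Divide each reduced eluate among three gradient gels, each with input and IgG control. Transfer to 0.2 µm PVDF to retain δ1.
2. Probe one blot per antibody, using secondaries that avoid comigrating IgG chains. Image whole lanes, recording bands near 75 kDa separately as possible degradation.
3. Score association when N-terminal α2 (140–150 kDa) and δ1 both reproducibly exceed IgG. Report no detectable association only when all probes are negative despite good bait capture. Leave other patterns unresolved.
4. Divide the unsaturated central signal by the N-terminal signal for each bait. If ratios differ, reload to match N-terminal signals. A persisting difference suggests unequal recognition.

Evidence for such discrepancies is limited, and masking by sugars is unproven. We will compare PNGase F and mock digests using both α2 antibodies, counting only recovery of a missing signal as support for masking.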